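Anyone assaying glutathione transferases would assume that glutathione belongs in every well. Yet I read that, with one fluorescent test substrate, it accelerates some fungal enzymes and makes others undetectable, probably by competing for an overlapping site. A screen that always includes it throws away usable enzymes.

My vaccine reading has a similar twist. Injecting both protein and mRNA into mouse muscle sounds fair, but one protein formulation barely rouses the intended immune cells by that route, although it works in the abdominal cavity. Possibly it loses its shape in muscle.

In both, identical treatment leaves one candidate far from where it works, and the candidate gets the blame.

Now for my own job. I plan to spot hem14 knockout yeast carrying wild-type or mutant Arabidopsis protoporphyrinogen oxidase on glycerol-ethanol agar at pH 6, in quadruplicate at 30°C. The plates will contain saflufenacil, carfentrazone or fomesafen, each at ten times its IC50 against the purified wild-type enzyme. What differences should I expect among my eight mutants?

The herbicides are my unlike candidates, and pH 6 is my universal additive or injection route. The mechanisms differ, so the reading only tells me where to look. The directions are facts about this assay: carfentrazone favours pH 6, while saflufenacil is stronger at pH 3, probably because far more of it is uncharged and can enter cells.

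My doses are also low, given that plates can take 200–600 times the IC50. I should expect nearly everything to grow, wild type included, with any real resistance hidden.

So I will calibrate on wild type first, pouring pH 3 and pH 6 batches and adding acid after autoclaving and cooling. I will try twofold steps around 500 µM saflufenacil and 100 µM carfentrazone on both, with matching DMSO controls. Mutants will meet each herbicide at its own pH and dose, chosen to nearly eliminate wild-type growth. Fomesafen may fail at either pH even at 500 µM. If so, I will record those plates as uninformative and use purified enzyme.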